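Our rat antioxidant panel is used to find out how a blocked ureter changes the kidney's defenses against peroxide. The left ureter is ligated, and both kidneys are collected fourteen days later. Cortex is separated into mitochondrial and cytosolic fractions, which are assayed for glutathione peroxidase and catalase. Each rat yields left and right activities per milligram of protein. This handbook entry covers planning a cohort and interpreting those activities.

1. Schedule sham operations alongside the ligations. The right kidney of a ligated rat filters more and receives circulating injury signals, so it cannot be assumed to represent normal tissue.
2. Fractionate and assay sham, obstructed and contralateral cortex together at equal protein concentration, so that handling does not mimic biology.
3. Estimate the obstruction effect as obstructed minus sham. Also report contralateral minus sham and the paired difference between sides, all with confidence intervals. Comparing sides alone erases shared damage, while a compensatory enzyme rise on the right can resemble a loss on the left.
4. Judge each enzyme separately, because one normal result does not clear the others. Accept the right kidney as normal only where its interval against sham excludes a change you defined beforehand as meaningful. The supporting evidence is limited and comes from mice, so this is also your check in rats.
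5. If an older cohort lacks shams, report only the difference between sides. Matching activities could mean that both kidneys changed.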